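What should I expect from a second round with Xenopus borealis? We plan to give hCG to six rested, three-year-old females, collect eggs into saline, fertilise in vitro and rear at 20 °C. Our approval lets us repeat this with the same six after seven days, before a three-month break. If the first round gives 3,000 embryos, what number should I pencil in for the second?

Best answer. Pencil in about 2,000, as a guess borrowed from another species.

You are going back to the same producers after a short gap, and forecasting a number that is really two numbers multiplied: how much comes out, and what fraction of it is any good. These needn't change together. A stock that is only partly emptied can sustain the first while the second slips unseen.

For you, they are eggs laid and the proportion cleaving. If you assume that the ovaries will be depleted, you may prepare fewer dishes just when you need more. If you take big clutches as reassurance, you may promise embryos that never appear.

My guess comes from Xenopus laevis. Rested females of that species lay about as many eggs when re-induced a week later, and any shortfall is more likely to be in fertilisability. Two-thirds of the earlier cleavage proportion is a cautious allowance, although the drop is less certain than the unchanged yield and has no known cause. For borealis, both are only suspicions.

So record each female's egg count and score cleavage in about 200 eggs in both rounds. Have 1.5 times the dishes ready for the second, if there are eggs to spare. Fertilise eggs from rested females alongside, with the same sperm, and over several cycles you should see whether your species needs the allowance.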